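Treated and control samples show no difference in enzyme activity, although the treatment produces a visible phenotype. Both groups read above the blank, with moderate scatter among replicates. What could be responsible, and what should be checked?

The enzyme's extractable activity may really be unchanged, since a phenotype needn't involve it. First, though, check that the assay could show a difference, because reading above blank doesn't establish that.

1. The assay may be outside its linear range. Substrate depletion or detector saturation makes unequal samples look alike. Run a time course with neat, half and quarter strength extract, and use initial rates where signal tracks dose. This is the quickest and most informative check.
2. Scatter may hide a modest effect. Look at the confidence interval for the difference. With 20% variation, detecting a 30% change takes about eight biological replicates per group.
3. Extraction may erase the regulation. Inhibitors dilute out, modifications reverse, and optimal pH and saturating substrate mask changes. Try physiological pH, substrate near Km and rapid extraction with phosphatase inhibitors. If the treatment is a compound, add it directly to the assay.
4. Sampling or normalisation may mask the change. Sample earlier and from the affected tissue alone, and compare results per protein and per fresh weight or cell number.
5. Other enzymes may dominate the signal. Check with a selective inhibitor or separate the isoforms on an activity gel.

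If those checks pass, measure substrate and product in the intact system. If they're also unchanged, report the negative result with its interval and look at other targets.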